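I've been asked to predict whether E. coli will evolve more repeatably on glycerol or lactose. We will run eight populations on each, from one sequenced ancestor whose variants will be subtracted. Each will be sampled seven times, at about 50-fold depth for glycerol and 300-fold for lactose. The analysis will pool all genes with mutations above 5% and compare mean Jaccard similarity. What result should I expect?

The obvious fear is that founder variants will masquerade as parallel changes, but those will already be gone.

What bothers me is that one group's lists will come from noisier measurements. An agreement score falls as unshared noise rises, so the noisier group seems to agree less, whatever the truth. I remember this from super-resolution microscopy, where a scarce protein gives a speckled image that probably weakens its correlation with a membrane marker, even if its location is unchanged.

My speckles would be mutations called in a single sample. At 50-fold depth, three reads clear 5%, so errors and rare variants can slip in. Each private gene they add increases the union with no gain in the intersection. I therefore suspect glycerol will look less parallel, and we could blame the carbon source for it. The true ranking I can't predict.

The cutoff won't save us, nor will subtracting chance overlap. I'll count time points for each mutation before collapsing to genes, so that two unrelated blips don't imitate persistence. Then I'll make one set from everything and another from mutations found at least twice, without requiring fixation. I'll check transient-only counts against depth, permute population labels for both comparisons, and report both, using the persistent sets for any claim about lasting change.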